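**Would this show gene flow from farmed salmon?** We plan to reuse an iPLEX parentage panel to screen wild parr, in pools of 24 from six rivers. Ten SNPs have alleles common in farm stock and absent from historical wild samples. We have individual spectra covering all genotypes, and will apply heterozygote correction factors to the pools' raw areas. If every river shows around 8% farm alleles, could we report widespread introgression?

**Best answer:** You'd be inferring a small admixture without establishing what none looks like. Many measurements return something even when their target is missing, and a ratio turns that into an apparent minority component in every sample.

Here the missing target would be the farm allele. iPLEX often assigns an absent allele a small area, probably by picking up baseline noise, and an area of 1 beside a true peak of 12 is already about 8%. Entirely wild fish could give your result, and farms would be blamed wrongly. Your correction factors balance the two alleles' responses, but don't establish zero.

Go back to the export and subtract each peak's area uncertainty from its area, for individuals and pools. Treat corrected totals below about 3 as missing, replace remaining negatives with zero, and recalculate the proportions. This can greatly reduce homozygote scatter with little movement of heterozygotes, though it isn't widely validated, so compare the plots. Next, give each SNP's observed AA, AB and BB means the values 0, 0.5 and 1, and interpolate the pools between them. Because subtraction can also remove a faint true allele, genotype the members of a few pools individually before reporting either introgression or its absence.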